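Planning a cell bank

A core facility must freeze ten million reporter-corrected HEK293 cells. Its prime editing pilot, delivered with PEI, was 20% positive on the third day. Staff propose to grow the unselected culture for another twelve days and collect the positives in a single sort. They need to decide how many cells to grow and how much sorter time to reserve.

Divide the target by the harvest-day fraction, then allow for sorting losses. The early fraction usually overpromises, probably because delivery harms the cells it edits. One missed doubling turns 20% into 11%, raising the requirement from fifty million cells to ninety million. The loss is poorly characterized, so sample the pilot every three days. Exclude a growth defect by following an equal mixture of sorted, recovered positives and negatives. Less toxic reagents or editor selection can shrink the job. Integrated editors should carry CAG rather than CMV, with expression verified before guides are faulted.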